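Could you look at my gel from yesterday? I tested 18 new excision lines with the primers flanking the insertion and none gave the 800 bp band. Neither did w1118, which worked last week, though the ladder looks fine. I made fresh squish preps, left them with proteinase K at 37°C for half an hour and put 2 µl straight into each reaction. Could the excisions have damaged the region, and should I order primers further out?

Hold off on new primers. Since w1118 failed too, the problem is the preps or PCR. From your description, the likeliest cause is active proteinase K digesting the polymerase, as you mention no heat inactivation.

Heat the existing preps at 95°C for 5 to 10 minutes, spin, and use 1 µl per 25 µl reaction. First test heated w1118 neat and diluted 1:10, alongside last week's working DNA and water.

If the neat prep works, rerun all 18. If only the dilution and old DNA work, dilute everything to reduce inhibitors. If only the old DNA works, remake the preps, and if nothing does, replace the PCR mix and primer dilutions.

Lines that stay blank once controls work may have lost a primer site or retained a large piece of the element.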